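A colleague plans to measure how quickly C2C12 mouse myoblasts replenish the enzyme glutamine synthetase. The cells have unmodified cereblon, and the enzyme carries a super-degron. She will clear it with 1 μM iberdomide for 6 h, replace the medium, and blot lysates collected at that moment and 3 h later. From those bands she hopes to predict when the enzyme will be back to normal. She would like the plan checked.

The customary approach is to offset weak mouse cereblon with plenty of drug and assume a steady climb after washout, but that assumption can fail. In mouse lines such as NIH/3T3, super-degron-tagged EGFP rises 3 h after removal of 0.1 or 1 μM iberdomide and declines again at 6 h. Her last sample would come too early to reveal such a reversal.

The most useful change is to include 10 nM. That concentration removes EGFP nearly as fast, leaves about 10–15%, and permits a sustained return to roughly 70%. She should proceed as follows:

1. Expose parallel cultures to vehicle, 10 nM and 1 μM for 6 h.
2. Give them all the same washes.
3. Collect lysates at 0, 3, 6 and 24 h after washout.
4. Quantify the enzyme and a reference protein separately, comparing each with vehicle from the same time.
5. If the enzyme rises and falls even after 10 nM, repeat with 1 and 3 nM.
6. If 10 nM removes too little but 1 μM works, take 30 and 100 nM through the entire time course.
7. If neither original dose removes it, try humanized I391V cereblon, which tagged PD-1 requires, and examine washout afresh.

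Is the lower dose sure to work for her? No. Its benefit is established for stably expressed, C-terminally tagged EGFP in mouse embryonic stem cells, NIH/3T3 and EL4, and she has a different protein in a different line. The extra titration is also just a reasonable search, which may find no suitable dose.

She should therefore run the full time course before predicting anything. If both doses deplete and allow lasting recovery, she should choose by depth of depletion. If 10 nM depletes adequately and it alone gives lasting recovery, she should use 10 nM.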